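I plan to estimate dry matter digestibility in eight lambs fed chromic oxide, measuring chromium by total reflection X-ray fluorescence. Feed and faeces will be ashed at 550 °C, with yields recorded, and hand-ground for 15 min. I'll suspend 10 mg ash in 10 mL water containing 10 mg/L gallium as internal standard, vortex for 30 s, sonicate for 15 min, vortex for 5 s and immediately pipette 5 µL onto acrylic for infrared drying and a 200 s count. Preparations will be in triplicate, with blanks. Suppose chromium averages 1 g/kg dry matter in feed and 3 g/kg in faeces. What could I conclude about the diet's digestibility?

Your estimate depends only on the ratio of feed to faecal chromium, so a shared calibration error cancels. What matters is whether the two ashes behave differently.

Gallium is dissolved, whereas chromic oxide is dense and insoluble, so the standard cannot correct for particles that settle before pipetting. Feed and faecal ash need not disperse equally well, either. However, a 1 µm oxide grain sinks at roughly 2 µm per second, and even a 10 µm grain at only about 0.2 mm per second. Grinding, sonicating and pipetting straight after the final vortex leave little opportunity for separation. Occasional coarse grains should mainly show up as scatter among your triplicates.

The ashes also differ in mineral composition, and chromium's softer X-rays are absorbed more than gallium's. But you are depositing only 5 µg of ash. Spread over a few square millimetres, that should give losses of roughly a few percent, and with equal ash loads much of the loss will cancel. For scale, a 10% recovery difference between feed and faeces would move digestibility by only about three percentage points, and I would expect the absorption mismatch to be smaller. The different ash yields would not cancel, but you are recording them to convert each result to dry matter.

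Finally, the calculation assumes that the marker leaves the lambs as fast as it enters. With adapted animals and faeces sampled across days and times, that is a reasonable approximation. If recovery were 95%, you would underestimate digestibility by less than two points.

You could conclude that apparent dry matter digestibility is about 67%, from 100 × (1 − 1/3), meaning that each kilogram of dry matter eaten yields about 330 g of faecal dry matter. It is apparent digestibility because faeces also contain microbial and endogenous material.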